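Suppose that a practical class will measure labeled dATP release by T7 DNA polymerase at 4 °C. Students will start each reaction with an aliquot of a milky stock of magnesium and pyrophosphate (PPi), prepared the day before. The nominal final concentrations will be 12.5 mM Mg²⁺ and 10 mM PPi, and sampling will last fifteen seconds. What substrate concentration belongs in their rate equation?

The rate depends on dissolved substrate, and mass balance gives dissolved PPi = total PPi − PPi in the solid. Nominal concentrations above the roughly 5 mM solubility limit are usable with T7 polymerase E514Cou at 4 °C when Mg²⁺ and PPi first meet at time zero and sampling precedes clouding. This stock is already milky, so the solid term is unknown from the outset, however quickly the students sample. They cannot enter 10 mM. They should prepare clear solutions below the solubility limit and use those known concentrations.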